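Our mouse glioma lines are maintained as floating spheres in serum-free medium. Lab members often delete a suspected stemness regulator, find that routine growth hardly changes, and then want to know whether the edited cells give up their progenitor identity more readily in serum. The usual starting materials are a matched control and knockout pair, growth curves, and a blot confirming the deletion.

1. Pilot the control line first. This procedure comes mainly from two H3K27M lines and may not transfer to ours. Without control regrowth within a few months, it tells you nothing.
2. Put one million dissociated, serum-naive cells in each T25, using DMEM/F-12 with 10% FBS and no stem supplements. Resistant cells are too rare for small wells.
3. **Keep the flasks for at least four to five weeks, even when they seem to be dying.** Both genotypes flatten early, so stopping then can miss the difference. Controls may form new spheres after the die-off.
4. Replace half the medium twice weekly, return the floaters, and do not split. Aspirating floaters removes the cells you need to count.
5. On the day set by the pilot, count floating spheres in ten random fields. Multiply the mean by flask area over field area, and run three independent experiments to check reproducibility.
6. At week 10, lyse spheres and attached cells in different tubes. Attached controls may turn the regulator off, making a mixed lysate resemble the knockout.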